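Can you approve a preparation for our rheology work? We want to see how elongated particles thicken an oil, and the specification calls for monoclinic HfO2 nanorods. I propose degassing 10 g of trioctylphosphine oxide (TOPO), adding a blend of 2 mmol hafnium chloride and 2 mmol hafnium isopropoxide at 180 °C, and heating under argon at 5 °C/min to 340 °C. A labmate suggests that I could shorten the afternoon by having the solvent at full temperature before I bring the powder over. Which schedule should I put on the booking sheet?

A batch rushed through your labmate's way would have the wrong shape for your viscosity measurements. Adding these precursors to TOPO already at 340 °C gives nearly round dots about 4 nm across. Diffraction indicates that they are tetragonal, without firmly excluding cubic.

That route is the one to choose when someone needs dots. For such a person, the gradual climb is a real mistake, because reaching 340 °C slowly does not deliver the same crystals. They also need X-ray diffraction to judge the phase, since high-resolution electron imaging can change dots to monoclinic.

Your specification asks for monoclinic rods, and those are what this mixture forms in TOPO when heated from 180 to 340 °C at 5 °C/min. You therefore have nothing to correct and no reason to compare schedules.

Premix the powders in the glovebox, degas the solvent under vacuum at 120 °C for an hour, and carry out the reaction in a hood. After the hold, cool to about 80 °C, wash with acetone and centrifuge. Book your original ramp.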